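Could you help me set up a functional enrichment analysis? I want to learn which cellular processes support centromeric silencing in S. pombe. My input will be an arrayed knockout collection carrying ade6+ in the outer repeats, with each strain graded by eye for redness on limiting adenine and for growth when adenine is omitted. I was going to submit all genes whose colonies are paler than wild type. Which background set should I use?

Use the strains you successfully score as the background, but change the input list first, because every enriched term depends on it. A list of pale colonies is nearly twice as long as one chosen by growth and contains no more known silencing genes. The readouts agree in quality for strong defects, while growth is the richer source of intermediate ones.

1. Put both scores into four classes, with 1 strongest and 4 like wild type. Take growth classes 1 and 2, ignoring colour.

2. Work out known silencing genes divided by strains for each class of each readout. Extend the list until known genes stop appearing, making sure mild mutants are represented.

3. Test candidates by RT-qPCR of native centromeric transcripts. About half of the unannotated ones will fail, and they could distort your terms. Verify the deletions by PCR.

Growth misses factors such as SHREC components, so a missing process isn't excluded. Run the enrichment on confirmed growth hits, switching to colour only if your known genes favour it.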